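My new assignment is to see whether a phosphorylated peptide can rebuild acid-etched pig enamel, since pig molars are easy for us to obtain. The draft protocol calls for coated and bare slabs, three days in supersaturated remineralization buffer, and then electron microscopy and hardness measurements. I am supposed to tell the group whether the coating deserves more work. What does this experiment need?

The medium can decide whether a coating looks effective. On bovine enamel, two related peptides give ordered repair in artificial saliva but disordered deposits after three days in buffer. Why is still an open question. I cannot assume pig enamel behaves identically, but I should allow for it before calling anything a failure. I will incubate coated and bare slabs in commercial artificial saliva at 37 °C for six days, changing it daily, with a known effective coating if available. My recommendation will rest on cross-sectional order and hardness recovery relative to the bare slabs.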